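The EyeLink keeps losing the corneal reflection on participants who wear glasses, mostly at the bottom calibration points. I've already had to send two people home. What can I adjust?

Most likely, glare from the lens or the rim of the frame is interfering with the corneal reflection. Have someone hold their gaze on a bottom target while you watch the camera image.

If a bright patch crowds the pupil, clean the lenses and tilt them by raising the arms slightly above the ears. A few degrees often moves the glare clear. If the frame cuts across the eye, reseat the glasses or adjust the chinrest height, then try the other eye. A bifocal edge can do the same, so ask about lens type.

If the reflection is visible but isn't picked up, refocus until it is as small as possible and reset the thresholds, checking all four corners. Search limits help keep the tracker off stray reflections. If the upper lid droops over it, raise the monitor so that the eyes are level with its top quarter.

For stubborn cases, shrink the calibration area to about 70% of the screen, provided your stimuli fit inside it. Aim for validation errors below 0.5 degrees on average and 1 degree at worst. Avoid pupil-only mode, since small head movements become large gaze errors.

When booking, ask people to bring contacts or a spare pair and to skip mascara. Mildly short-sighted participants may see the screen well enough without glasses.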